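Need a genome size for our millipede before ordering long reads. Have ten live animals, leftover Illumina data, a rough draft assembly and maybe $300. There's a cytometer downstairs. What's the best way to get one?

Use the cytometer with propidium iodide, and run a free k-mer estimate today as a cross-check. That should fit your budget if the facility can supply a standard.

For k-mers, count 21-mers with KMC or Jellyfish and run GenomeScope2. You need roughly 25x coverage or more and a clear peak. Use reads from one animal, as pooling breaks the diploid model and can inflate the estimate. Raise the maximum count to about a million so repeats aren't dropped. Don't rely on the draft's length, since repeats collapse and haplotypes duplicate.

For flow, try one animal first, then measure three to five separately, including both sexes. Use fresh head tissue or legs, avoiding gut, gonads and defensive glands. Chop or gently Dounce in 1 mL of cold Galbraith buffer together with the standard, filter at 40 µm, and stain with 50 µg/mL each of PI and RNase A for 30 minutes, cold and dark. Avoid DAPI, which is AT biased.

Drosophila heads (1C about 175 Mb) suit a small genome, and chicken red cells (about 1.2 Gb) a larger one. Run each alone first to ensure the peaks don't overlap. Collect at least 1,000 nuclei per peak, aiming for CVs under 5%. Multiply the ratio of the sample and standard 2C peaks by the standard's 1C size.

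If the methods disagree, budget about 30x HiFi on the larger figure. Before starting, flash freeze your best two or three animals for sequencing.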